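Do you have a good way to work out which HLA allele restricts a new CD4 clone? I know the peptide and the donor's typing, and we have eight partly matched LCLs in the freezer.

Yes, use blocking antibodies to find the locus and your peptide-pulsed LCL panel to find the allele. Both fit in one overnight experiment. First check that the typing covers DRB1, DRB3/4/5, DQ and DP, and that your lines separate the candidates.

- Pulse each LCL with 1 µM peptide for an hour at 37°C, then wash three times. Free peptide lets the T cells present to each other, making every line look positive.
- Plate 50,000 LCLs with 5,000 to 10,000 rested T cells in triplicate and measure IFN-gamma after about 18 hours. Include autologous targets, T cells alone, and every line unpulsed, which reveals alloreactivity or recognition of endogenous antigen.
- For blocking, preincubate pulsed autologous cells for 30 to 60 minutes with 10 to 20 µg/ml of azide-free anti-DR (L243), anti-DQ (SPV-L3) or anti-DP (B7/21), and leave it in. Include an isotype control. Use a peptide dose giving about half-maximal release, since strong stimulation can overwhelm blocking. If you don't know that dose, try tenfold steps from 1 µM to 1 nM.

You're looking for an allele at the blocked locus that is shared by all the recognised lines and absent from the rest. Ideally, you want two positive lines that share only that candidate with the donor. Let the LCLs recover for about a week after thawing, and check class II expression before trusting a negative.

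Linkage is the usual trap. DRB1*15:01, for example, nearly always travels with DRB5*01:01 and DQB1*06:02, and L243 won't distinguish the two DR molecules. For DQ and DP, consider the alpha chain too, including pairings across the two haplotypes. Closely related alleles may also present the peptide, often less efficiently.

If two candidates remain, NetMHCIIpan can help rank them, but settle it with an LCL that separates them or by expressing each alpha and beta pair in class II-negative cells and pulsing those.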